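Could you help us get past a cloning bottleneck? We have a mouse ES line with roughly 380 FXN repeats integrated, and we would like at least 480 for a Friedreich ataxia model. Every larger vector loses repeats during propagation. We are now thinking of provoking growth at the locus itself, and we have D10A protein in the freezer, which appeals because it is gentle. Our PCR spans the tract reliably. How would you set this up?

Order wild-type Cas9 protein. D10A spares the flanks, but it may give you no FXN expansions at all, despite working at C9orf72. An adjacent double-strand break leaves most FXN tracts the same length and adds roughly 100 to 250 repeats in about 3% of clones.

Choose one guide that cuts unique sequence about 15 bp from the tract, trying each side separately if you can. Precomplex 120 pmol of Cas9 with 230 pmol of guide RNA and electroporate two million cells, without a donor or selection. Plate on feeders, move to gelatin after two days, and pick 200 to 300 colonies on day ten. Subclone untreated cells too.

Run your PCR beside parental DNA, and never score a blank lane as a gain, because a primer site may be gone. Verify length, purity and mosaicism with long reads. Sequence both flanks for indels, and keep cut but unexpanded siblings as controls.

The expected yield rests on little evidence and other labs' results are mixed, so check it against your first plate.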